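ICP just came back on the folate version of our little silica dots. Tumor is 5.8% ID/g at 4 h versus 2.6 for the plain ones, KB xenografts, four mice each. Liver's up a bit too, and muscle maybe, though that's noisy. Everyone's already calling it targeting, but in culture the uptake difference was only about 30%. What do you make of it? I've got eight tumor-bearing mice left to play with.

My bet is that much of the gain comes from longer circulation. Folate can shift size, charge or protein binding enough to slow renal clearance of small dots, raising tumor, liver and muscle together. Targeting may still contribute, and your culture result could understate it if you used ordinary RPMI, whose folic acid competes for the receptor.

Before using any mice, compare tumor-to-muscle ratios animal by animal, and tumor-to-blood if you saved blood. Similar ratios for both particles would favor exposure. If you're measuring silicon, check untreated tissue, since background could explain the noisy muscle. Also compare sizes after serum incubation, and repeat the uptake in folate-free medium with and without 1 mM folic acid.

I'd then give all eight mice the folate dots, blocking four with roughly 100 µg of IV folic acid a few minutes beforehand. Match tumor sizes, sample blood at about 10 minutes, 1 hour and 4 hours, and collect tumor, muscle, liver, kidneys and urine. Keep the diet as before, noting that standard chow is rich in folate.

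A fall toward 2.6% ID/g with unchanged blood levels would be good evidence of targeting. If uptake stays near 5.8, altered pharmacokinetics is likelier, although four per group could miss a small receptor contribution. Until then, I'd call it increased tumor accumulation.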